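A hasty reader, seeing less CD16a receptor on a tumour's immune cells, would conclude that a drug meant to stop its shedding had failed. Yet the drug can be preserving that receptor on natural killer cells in blood. Synthesis and internalisation probably shift within the tumour. In general, an abundance cannot report one rate while others are changing.

**Worked case**

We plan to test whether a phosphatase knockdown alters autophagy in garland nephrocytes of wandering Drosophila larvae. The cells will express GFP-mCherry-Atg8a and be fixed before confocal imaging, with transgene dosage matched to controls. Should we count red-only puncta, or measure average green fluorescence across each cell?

Counting treats visible structures as a record of delivery, although their number also depends on disposal. The reporter here stands where the receptor did, and the competing process is probably rapid digestion. Nephrocytes with more autophagy can be fainter, so fewer puncta may clear the threshold, and an increase could be reported as a decrease.

Changing tissue, as the immunologist can, would abandon our question. Choose whole-cell GFP, since these cells can lack both large vesicles and a dependable mCherry signal. Subtract background, average within five to ten animals per genotype, and normalise to controls. Lower GFP suggests more autophagy. Experience differs among laboratories, so confirm that Tor RNAi decreases the signal and Atg5 RNAi increases it.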